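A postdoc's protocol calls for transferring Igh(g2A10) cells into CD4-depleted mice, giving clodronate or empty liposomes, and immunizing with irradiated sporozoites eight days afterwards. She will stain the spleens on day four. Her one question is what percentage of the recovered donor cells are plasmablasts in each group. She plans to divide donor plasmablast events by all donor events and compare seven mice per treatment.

Her calculation is the right one. The concern with this regimen arises when someone reads fewer donor cells per spleen as failed priming. Clodronate can leave CD4-depleted, sporozoite-immunized mice with a much reduced splenic B cell pool. Experience differs across labs, so anyone making that inference should check their own totals and, if these are low, relate each subset to them.

She, however, is asking only about the makeup of the donor population. Her numerator and denominator come from the same spleen. Dividing both by its total B cell count would cancel out exactly, whether the pool had shrunk or not and whatever the reason. Extra unimmunized groups to support that adjustment would add nothing to her answer.

She can follow the ordinary procedure.

1. Prepare and stain spleens from both treatments together, so that handling affects them equally.

2. Gate live single cells and identify donors by their congenic marker. Keep the scatter and B220 gates broad, because plasmablasts are larger and express less B220 than resting B cells.

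3. Apply the same plasmablast gate, such as CD138-high and B220-low, to every sample. Acquire enough donor events for a stable percentage, running more of any sparse sample.

4. Calculate 100 × donor plasmablast events ÷ all donor events for each mouse.

5. Plot the seven values in each group and report the difference with a confidence interval, treating the mouse as the unit of analysis.

Losing all types of donor cell equally would leave this percentage where it was. A lower value would mean that plasmablasts make up a smaller share of donor cells after clodronate, which is precisely what she wants to find out. She should word her conclusion in those terms and run the protocol as written.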